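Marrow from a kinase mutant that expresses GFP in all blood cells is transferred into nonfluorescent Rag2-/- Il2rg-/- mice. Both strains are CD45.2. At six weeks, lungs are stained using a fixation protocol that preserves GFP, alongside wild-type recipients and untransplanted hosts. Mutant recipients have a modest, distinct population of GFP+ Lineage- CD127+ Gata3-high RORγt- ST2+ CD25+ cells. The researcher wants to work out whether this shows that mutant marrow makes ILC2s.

Any gated count is a sum: observed cells = donor cells + host cells. The host term matters when nothing distinguishes the two, because these lungs can retain immature Gata3-high cells lacking ST2 and CD25. Findings vary between labs, so check untransplanted mice for your colony's level.

Here, every counted cell carries GFP, which the host cannot express. The host term is therefore zero, and observed cells equal donor cells despite the shared allele. ST2 and CD25 supply the evidence of maturity. Count the cells as usual and conclude that mutant marrow generates ILC2s.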